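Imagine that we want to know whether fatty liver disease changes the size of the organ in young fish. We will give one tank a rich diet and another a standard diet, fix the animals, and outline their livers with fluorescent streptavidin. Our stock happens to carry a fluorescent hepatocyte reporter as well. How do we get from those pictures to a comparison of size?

The picture forms because streptavidin sticks to biotin, which is naturally plentiful in liver and gut. The bright patch you measure thus depends on the contents of the cells as well as on the extent of the organ.

Those two things can come apart. In zebrafish whose hepatocytes overexpress UHRF1-EGFP, the stain can work on day five and be gone on day seven, with the liver still visible in green and the siblings still staining. Follow the stain alone, and you record an existing organ as absent. For those fish, we trace the transgenics by EGFP and the siblings by streptavidin.

Our rich diet may or may not do anything similar, but looking costs just a little imaging. Process both tanks together, early and at the endpoint. Photograph the reporter alongside the stain, and count any unstained livers. Because a reporter might also overlook diseased tissue, lay both outlines over an anatomical one from a nuclear counterstain.

If streptavidin covers the whole liver on both diets, keep it. Where it falls short, use the reporter provided it matches anatomy, and if both fall short, measure every fish anatomically.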